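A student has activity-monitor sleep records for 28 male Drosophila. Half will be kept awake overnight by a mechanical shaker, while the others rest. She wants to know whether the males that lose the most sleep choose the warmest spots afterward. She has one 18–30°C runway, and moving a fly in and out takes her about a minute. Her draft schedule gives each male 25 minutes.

**1. The usual approach borrows a long trial from group assays, which creates a queue. How would that distort her results?**

At 26 minutes per male, testing takes about twelve hours. Later males read warmer because preference rises through the light period. Deprived males also nap while waiting, and two hours of recovery can erase their warm shift.

**2. What should she do instead?**

She should give each male three undisturbed minutes, then take one temperature reading where he sits. A lone fly has normally settled by then, so longer waits and tracking yield much the same value. The session lasts 28 × (3 + 1) = 112 minutes and fits a fixed two-hour window. She should alternate deprived and rested males, staggering release from the shaker to keep recovery short and equal.

**3. How can she confirm that this is long enough?**

The supporting evidence is modest, so she should compare 3, 10 and 20 minutes using roughly twelve spare males each. Only drift that matters beside the expected 1–2°C effect justifies longer trials.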